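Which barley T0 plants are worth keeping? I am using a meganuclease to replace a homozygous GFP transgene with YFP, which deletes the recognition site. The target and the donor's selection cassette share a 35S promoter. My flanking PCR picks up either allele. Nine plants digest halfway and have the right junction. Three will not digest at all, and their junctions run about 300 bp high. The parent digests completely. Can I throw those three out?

Put those three first. Having no cleavable allele suggests that the nuclease worked hard and early, making a transmissible replacement more likely. The extra length may just mean that one side integrated by end joining. Use the nine to fill remaining pots, because their neat pattern often comes from chimerism or from donor that recombined, using its own 35S copy, and inserted elsewhere. Few confirmed events back this advice, and resistance is not proof. Self your picks and check about twelve offspring each for homozygous replacement at the target.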